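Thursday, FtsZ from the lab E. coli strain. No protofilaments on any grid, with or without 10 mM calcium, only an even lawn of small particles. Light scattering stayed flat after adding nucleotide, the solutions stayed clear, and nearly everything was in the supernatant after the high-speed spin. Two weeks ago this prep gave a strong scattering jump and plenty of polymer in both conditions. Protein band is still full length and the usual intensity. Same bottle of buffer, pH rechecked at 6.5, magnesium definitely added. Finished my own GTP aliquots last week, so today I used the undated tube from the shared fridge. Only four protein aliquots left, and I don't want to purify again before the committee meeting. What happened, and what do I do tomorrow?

The undated GTP is the likely culprit. It has probably hydrolysed to GDP, leaving your intact FtsZ unassembled.

1. Make fresh 100 mM GTP, neutralise to about pH 7 and freeze single-use aliquots, or borrow a recently proven stock.
2. Thaw one protein aliquot and record a scattering baseline under your usual conditions, keeping the spare protein on ice.
3. Add fresh GTP to 1 mM. A jump within a minute confirms the diagnosis, so make grids and run the spin promptly, before the GTP runs out.
4. If it stays flat, try the spare protein in fresh buffer with 50 mM KCl and 5 to 10 mM magnesium from a new stock.

Only if that fails should you thaw a second aliquot to check for storage damage. You are unlikely to need another purification.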